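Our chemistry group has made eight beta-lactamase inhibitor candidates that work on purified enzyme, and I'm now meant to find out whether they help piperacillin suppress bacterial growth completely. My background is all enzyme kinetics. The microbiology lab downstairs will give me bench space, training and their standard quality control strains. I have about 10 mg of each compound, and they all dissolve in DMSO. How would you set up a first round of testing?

I'd measure piperacillin MICs by broth microdilution, alone and with each compound fixed at 4 and 16 mg/L.

- Ask for E. coli ATCC 35218 (TEM-1), with ATCC 25922 as the susceptible control. Check that the producer matches your enzyme class. Klebsiella ATCC 700603 adds an SHV ESBL.
- Dissolve about 2 mg of each compound at 10 mg/mL in DMSO and freeze aliquots. Keep final DMSO matched and at most 1%.
- Run twofold piperacillin dilutions from 256 to 0.25 mg/L in cation-adjusted Mueller-Hinton broth, with 100 µL per well and 5 × 10⁵ CFU/mL. Check the inoculum by plating, since excess cells inflate these MICs.
- Include compound-only, DMSO growth and sterility controls, plus piperacillin with 4 mg/L tazobactam as your benchmark.
- Read the lowest concentration without visible growth after 16 to 20 hours at 35°C. Check uninoculated compound wells too, because precipitate mimics growth.

A fourfold or greater MIC drop in the producer, repeated on three days, merits a checkerboard. Clear wells show inhibition, so demonstrating killing needs viable counts.

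If nothing works, suspect poor entry or efflux, and ask about an existing permeable or efflux-deficient producer. Comparing nitrocefin hydrolysis in intact cells and lysate would also put your kinetics to good use.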